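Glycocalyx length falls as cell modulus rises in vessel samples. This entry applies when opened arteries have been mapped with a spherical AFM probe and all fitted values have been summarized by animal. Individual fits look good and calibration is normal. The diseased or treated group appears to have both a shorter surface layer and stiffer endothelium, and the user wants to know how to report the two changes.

Both changes may reflect lost coverage. Artery preparations contain bare areas, to which the brush model assigns an artificial short length and a high modulus. Including more of them shifts both means and medians.

To correct this, restore any curves excluded for having no modulus plateau. Using hundreds of curves, fit two Gaussian components to log length and log deep modulus, and keep the best of many random starts. Label the long, soft component covered and the other bare.

Delete length L and grafting density N for bare sites, and take their cell modulus from a shallow Hertz fit. Use the deep modulus for covered sites. Per animal, list covered fraction, log-averaged covered-site length, each class's log-averaged modulus and effective coverage, which is covered fraction times mean covered-site NL.

Validation is limited, and the algorithm splits any dataset, so confirm the result. Labels should form patches, covered sites should have shallow moduli around 0.1–0.5 kPa, and partial hyaluronidase digestion should enlarge the bare class without greatly moving either center.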